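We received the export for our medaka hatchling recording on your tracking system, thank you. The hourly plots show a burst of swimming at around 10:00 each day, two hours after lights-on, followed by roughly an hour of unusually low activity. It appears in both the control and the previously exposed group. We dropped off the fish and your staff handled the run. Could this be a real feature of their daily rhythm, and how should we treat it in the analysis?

A sharp burst followed by a lull, at the same time in both groups, most likely reflects a disturbance at our end, such as a daily check, feeding or water top-up. A natural morning peak would usually be broader or closer to lights-on.

Ask the staff who ran it for their handling times and the light and temperature logs, plus minute-by-minute data and video from 09:30 to 11:30. An abrupt start across all wells points to a disturbance, especially if it matches a logged visit.

If confirmed, exclude the same window from both groups every day, roughly 10:00 to 11:30 or until activity recovers. Treat it as missing rather than zero, report the exclusion, and check that your conclusions hold either way. If it remains unexplained, request a run with visits moved or omitted before calling it rhythmic.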